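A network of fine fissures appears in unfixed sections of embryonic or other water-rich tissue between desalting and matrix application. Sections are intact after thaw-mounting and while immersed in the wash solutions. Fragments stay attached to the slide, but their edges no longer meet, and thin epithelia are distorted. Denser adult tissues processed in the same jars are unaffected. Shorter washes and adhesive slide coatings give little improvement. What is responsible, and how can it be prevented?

The likeliest cause is shrinkage as the wash solvent evaporates. Water-rich tissue has little protein scaffold, so capillary forces tear it while its underside stays pinned to the slide. That explains why dense tissue survives and why better adhesion and shorter washes barely help. Confirm it by watching a section dry under a microscope.

To prevent it, change how the liquid leaves. Dehydrate through 70%, 90% and two changes of dry absolute ethanol, about 30 to 60 seconds each, keeping the section wet between jars. Then use critical point drying from liquid CO2, which avoids a receding liquid surface. Vent slowly, and check that your slides fit the chamber first.

Without that equipment, try two brief changes of hexamethyldisilazane after the ethanol and let it evaporate in a fume hood, checking for added background. For lipids or metabolites, which these solvents extract, rinse in cold volatile buffer, freeze rapidly and freeze-dry, or omit the wash. Light aldehyde fixation is a last resort because it strengthens tissue at the expense of peptide signal.

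Compare methods on adjacent sections with an air-dried control, judging both morphology and spectra. Store the dried slides with desiccant and apply matrix in light passes, since rewetting can bring the cracks back.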